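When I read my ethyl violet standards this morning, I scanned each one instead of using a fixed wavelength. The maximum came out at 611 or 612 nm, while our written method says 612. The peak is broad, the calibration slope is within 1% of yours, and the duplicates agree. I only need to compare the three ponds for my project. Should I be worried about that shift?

No, a maximum at 611 or 612 nm agrees with the method. A 1 nm difference is within the wavelength accuracy of many bench spectrophotometers, and on a broad peak a little noise can decide which point comes out highest. Absorbance barely changes across that interval, and your matching slope and duplicates confirm that the calibration is fine.

Use 612 nm for all the standards, blanks and pond samples. If you saved this morning's scans, simply take the 612 nm values from them, with no need to rerun anything.

For the comparison, keep the time between extraction and reading similar, and check a middle standard at the end of the run. If you can, collect about three separate samples from each pond, because variation within a pond will matter far more than that nanometre when you decide whether they differ.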